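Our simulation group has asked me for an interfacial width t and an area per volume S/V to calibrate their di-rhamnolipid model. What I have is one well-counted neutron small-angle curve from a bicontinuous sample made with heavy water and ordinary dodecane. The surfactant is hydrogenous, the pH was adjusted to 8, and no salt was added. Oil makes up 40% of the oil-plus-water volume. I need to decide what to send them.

Bulky sugar headgroups can add high-q intensity that a diffuse Porod fit misreads as a sharper, larger interface. With charged, unsalted di-rhamnolipid, I may have no usable range at all. I'll subtract an independently fixed background, fit Kq⁻⁴exp(−q²t²), and see whether q⁴exp(q²t²)I goes flat past the peak. I'll also compare S/V with 14φ(1−φ)/d, taking φ = 0.4 and the period d from the peak, since a clear excess suggests bias. A plateau lets me send values labelled apparent. If a hump survives sensible background and t changes, they get d instead.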